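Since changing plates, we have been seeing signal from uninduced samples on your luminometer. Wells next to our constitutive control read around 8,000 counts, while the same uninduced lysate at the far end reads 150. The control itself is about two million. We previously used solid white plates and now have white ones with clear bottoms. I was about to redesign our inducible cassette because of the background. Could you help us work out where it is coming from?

This is almost certainly light from the constitutive control leaking into neighbouring wells, so I would leave the cassette alone. The same lysate cannot express more in one position than another, and a clear bottom lets light travel sideways beneath the white walls. Your 8,000 counts are about 0.4% of the control, which is plausible crosstalk for these plates.

To confirm it, put control lysate in one central well, surround it with wells containing only lysis buffer and substrate, and add a few distant blanks. Read the plate, remove the control, rinse that well and read again. Crosstalk will fall steeply with distance and disappear with the control. If the neighbours keep glowing, lysate has probably carried over, so use fresh tips and reduce the shaking or injection speed.

The simplest fix is to return to solid white plates. If you need clear bottoms to inspect the cells, grow and lyse them there, then transfer the lysate for reading. White backing film may help, but light can still travel within the clear base. Also check that the instrument reads from the top and has the right plate definition, since a different plate height can leave a gap that admits stray light. That is the first thing to revisit if solid plates do not cure it.

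If you must read in the current plates, leave at least two empty wells between bright and dim samples, including between induced and uninduced ones. Diluting the control lysate 100-fold in lysis buffer with 1 mg/mL BSA should leave about 20,000 counts while cutting its spillover to about 80.

Repeat any measurements made beside bright wells since the switch, because their fold induction may be badly underestimated. Include untransfected lysate in that run. If it also reads near 150, your cassette has no detectable leak in this assay.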